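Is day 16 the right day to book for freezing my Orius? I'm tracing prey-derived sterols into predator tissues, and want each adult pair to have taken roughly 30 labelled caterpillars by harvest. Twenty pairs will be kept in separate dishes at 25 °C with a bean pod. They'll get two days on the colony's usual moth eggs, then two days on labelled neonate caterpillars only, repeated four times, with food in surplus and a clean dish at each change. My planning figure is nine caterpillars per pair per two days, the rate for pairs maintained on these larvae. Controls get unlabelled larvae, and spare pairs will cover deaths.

Four labelled periods at nine caterpillars each give 36 per pair by day 16. Reaching 30 requires 7.5 per period, so the schedule tolerates a shortfall of only about a sixth.

The label first has to pass from a caterpillar into a bug. Surplus prey rules out shortage, clean dishes prevent leftover eggs from competing, and spare pairs cover deaths. The bean pod provides moisture and some nourishment, but is unlikely to replace prey.

Will the bugs attack at the assumed rate, though? Nine comes from pairs maintained on larvae, accustomed to handling them and with no richer meal behind them. These pairs will begin every labelled period after two days of unlimited, nutritious, defenceless eggs. Changing the dish removes the eggs but leaves the bugs' gut contents and reserves. They may spend a good part of each period ignoring wriggling larvae, then refill when eggs return. The uneaten label would simply leave with the old dish.

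How much delay would matter? Just eight hours without feeding in each 48 uses up the whole margin. If intake were halved, the total would be 18. Well-fed females might instead sustain a strong appetite through egg production, so the shortfall is a risk of unknown size, but the continuous-feeding figure cannot settle it. Controls on the same alternation would share it.

After capture, some sterol will remain in partly drained carcasses and some will leave in faeces or laid eggs. That affects tissue enrichment, though it does not alter a target expressed as caterpillars taken.

Hold off fixing day 16 until you have run a few pairs through two cycles of the actual alternation with unlabelled larvae, counting fed-on carcasses rather than missing larvae. If they average at least 7.5 per larval period, book day 16. If they take fewer, book enough four-day cycles to reach 30 at the measured rate, such as day 20 for six or day 24 for five.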